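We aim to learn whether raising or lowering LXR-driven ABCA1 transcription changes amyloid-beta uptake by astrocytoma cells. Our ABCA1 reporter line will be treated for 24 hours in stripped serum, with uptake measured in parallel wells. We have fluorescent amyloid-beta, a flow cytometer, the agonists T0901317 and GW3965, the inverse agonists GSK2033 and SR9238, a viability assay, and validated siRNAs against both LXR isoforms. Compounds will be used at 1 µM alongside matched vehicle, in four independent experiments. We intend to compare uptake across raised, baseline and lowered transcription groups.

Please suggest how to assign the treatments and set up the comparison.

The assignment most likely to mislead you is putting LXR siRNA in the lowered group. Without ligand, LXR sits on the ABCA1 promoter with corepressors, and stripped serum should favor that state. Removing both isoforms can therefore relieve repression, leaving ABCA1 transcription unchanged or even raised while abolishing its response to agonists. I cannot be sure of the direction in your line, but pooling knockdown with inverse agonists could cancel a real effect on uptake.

Does assigning the compounds require knowing how each acts on the receptor? A label such as inverse agonist suggests a direction without establishing a mechanism, but your groups depend only on direction. You will measure that with the reporter in parallel wells, using the same cells, medium, dose and exposure as for uptake. An unexpected response, or a baseline too low to fall further, would therefore be visible without extra work.

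I would go ahead with T0901317 and GW3965 as raised, vehicle as baseline, and GSK2033 and SR9238 as lowered, confirming each shift at preserved viability. Keep the siRNAs outside these groups and use them to test receptor dependence, running all five treatments after double knockdown or non-targeting siRNA. Compare each compound with vehicle in the same background, treating the four experiments as replicates. An uptake change that follows the reporter, appears with both compounds of a pair and weakens after knockdown would support an LXR-dependent effect, although targets other than ABCA1 could mediate it.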